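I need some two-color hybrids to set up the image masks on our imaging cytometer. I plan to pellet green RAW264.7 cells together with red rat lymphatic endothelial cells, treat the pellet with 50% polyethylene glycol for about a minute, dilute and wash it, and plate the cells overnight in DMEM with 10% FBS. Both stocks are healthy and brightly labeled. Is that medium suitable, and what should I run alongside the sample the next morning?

Yes, use your normal medium. Serum is an obstacle when macrophages and lymphatic endothelial cells must fuse on their own over several days of co-culture. Your polyethylene glycol step forces the membranes together chemically, so the overnight culture is there for recovery, which serum helps. Dilute the pellet slowly with warm medium, wash gently, and plate in 10% FBS as planned. Bring single-color controls and an untreated mixture to the cytometer. Build your masks on live, focused cells with both colors throughout one cytoplasm and at least two intact nuclei.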